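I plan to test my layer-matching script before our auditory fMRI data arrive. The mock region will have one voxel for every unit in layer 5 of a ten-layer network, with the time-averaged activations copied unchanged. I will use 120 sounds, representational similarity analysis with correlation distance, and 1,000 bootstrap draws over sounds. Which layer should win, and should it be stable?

Best answer: One metric plus a bootstrap often gives false confidence, because resampling leaves the definition of similarity untouched. With real cortex, regression and representational similarity analysis can each produce a dependable winner and still disagree. That happens because every layer is an imperfect match, containing features the brain lacks, which regression can ignore and similarity analysis penalises.

Your mock region leaves no such mismatch to adjudicate. It contains all of layer 5's features at their original weights, so the two dissimilarity matrices are identical. Expect a Spearman correlation of 1 for layer 5 in every draw. Another layer could tie only by ranking all the sound pairs identically. Run the test with your single metric, and if layer 5 falls short, look for a bug.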